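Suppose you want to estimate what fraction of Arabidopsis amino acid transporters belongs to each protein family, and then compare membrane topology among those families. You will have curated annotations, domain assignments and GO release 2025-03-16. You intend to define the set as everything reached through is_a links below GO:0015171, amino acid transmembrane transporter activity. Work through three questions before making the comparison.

Question 1. Which family would appear in the comparison by mistake?

The glutamate receptor-like channels would, represented by AtGLR3.3. This release has a faulty link placing GO:0004970 under GO:0015171. Glutamate is the signal that opens these channels, while the cargo is inorganic ions. Restricting evidence codes cannot help, because the mistake lies between terms.

Question 2. How do you obtain the right set?

Subtract GO:0004970 and all its descendants from the allowed terms. Check that every other contributing definition describes amino acid passage across a membrane, and remove branches that do not. Only then match direct annotations, as inherited ones may preserve the mistake. A protein with separate, valid transport support stays.

Question 3. Should you also discard every family with just one member?

No, because a real carrier can have a rare domain. One plant protein is the known case, and the extent of errors in other branches is not established. Tabulate families and domains, read the annotations of unexpected members, and calculate your fractions from those that fit the definition.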